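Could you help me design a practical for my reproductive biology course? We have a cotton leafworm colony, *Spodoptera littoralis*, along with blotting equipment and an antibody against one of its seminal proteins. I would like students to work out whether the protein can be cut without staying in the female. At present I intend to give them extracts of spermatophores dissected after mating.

Before term, try gently removing females five minutes into copulation, keeping the males alive and watching for finished spermatophores. In laboratory *Spodoptera exigua*, the male completes his outside the female, and the seminal protein PBP4 is still cleaved in it, likely by his own protease. This isn't established for your species, hence the rehearsal. Dissected samples alone cannot answer the students' question, since all of them formed inside a female. If your males finish, have the class blot those spermatophores against virgin male accessory glands, which show the protein before transfer.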